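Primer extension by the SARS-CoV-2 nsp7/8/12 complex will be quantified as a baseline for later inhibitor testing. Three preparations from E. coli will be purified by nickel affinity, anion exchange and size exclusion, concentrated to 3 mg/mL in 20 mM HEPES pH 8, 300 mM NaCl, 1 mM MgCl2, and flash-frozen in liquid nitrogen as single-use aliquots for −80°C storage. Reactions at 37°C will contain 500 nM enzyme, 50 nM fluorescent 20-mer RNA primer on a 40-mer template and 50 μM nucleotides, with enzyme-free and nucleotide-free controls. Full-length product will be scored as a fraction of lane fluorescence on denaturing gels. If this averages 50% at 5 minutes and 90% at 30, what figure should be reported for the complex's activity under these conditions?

I'll first check whether anything runs out. Adding 20 nucleotides to 50 nM primer consumes 1 μM nucleotide in total, against 50 μM supplied, so depletion is negligible. The primer does run out, and enzyme outnumbers it tenfold. Each complex therefore need not act more than once, and the assay does not measure steady-state turnover. Dividing 25 nM product by five minutes and 500 nM enzyme would give 0.01 per minute, but that would mostly reflect the ratio I had chosen.

Half the primer is finished at five minutes. A single exponential with a plateau near 90% gives a rough rate constant of 0.16 per minute and predicts that the reaction is essentially over by 30 minutes. The remaining tenth could easily be unannealed primer or stalled products. An engaged polymerase should add 20 nucleotides in seconds or less, so the minutes probably reflect productive assembly on the RNA.

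Could freezing without cryoprotectant have lowered the activity? At 3 mg/mL, the complex is roughly 20 μM, concentrated enough to limit surface losses, and it is frozen quickly in salt and HEPES and thawed only once. Modest damage could slow the reaction somewhat, but about nine tenths would have to be lost before enzyme fell below RNA. Nothing here suggests that, and the inhibitor tests will use identically stored aliquots anyway.

I would report 50% full-length product at five minutes, about 25 nM, as the baseline under the stated conditions, with 90% at 30 minutes, about 45 nM, as the near-endpoint yield. Two time points support only a rough half-time of four to five minutes, and they should not be converted into a turnover number. For inhibitor comparisons I would use five minutes or slightly earlier, since halving the rate would barely change the 30-minute reading.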